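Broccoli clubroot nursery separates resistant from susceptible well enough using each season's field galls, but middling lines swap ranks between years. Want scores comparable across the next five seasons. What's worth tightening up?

The biggest gain will come from using one inoculum batch for all five seasons. Fresh field galls vary in pathotype mix and viability, and partially resistant lines are the most sensitive to that.

- Collect enough galls from a susceptible host for six or seven seasons. Wash, chop and mix them, then freeze single-use portions at −20°C or colder. Avoid rebulking annually, which can shift the population.
- Count spores and inoculate each seedling before transplanting. About 2 mL at 10⁷ spores/mL is a reasonable start, but pilot 10⁵ to 10⁷ and choose the dose that best spreads your middling lines.
- Include five or six fixed checks, mostly intermediate, from single seed lots.
- Use four randomised blocks with 10 to 15 plants per plot, keeping planting date, irrigation and soil pH (about 6) consistent.
- Score at six to eight weeks on a photographed 0 to 3 scale. Analyse the disease index with a mixed model, using checks and repeated lines to link years.

Test a portion on the checks in pots before each season, so you can adjust for declining viability. Run the new batch beside your usual galls in the first year to connect old scores.

If the ground is already infested, resident spores will still add variation, so settle close decisions in pots of clean mix.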